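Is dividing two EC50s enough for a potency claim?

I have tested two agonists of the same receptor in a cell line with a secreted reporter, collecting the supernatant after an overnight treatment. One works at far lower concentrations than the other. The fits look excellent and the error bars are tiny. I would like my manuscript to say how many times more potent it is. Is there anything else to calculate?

Best answer: First, collect both full curves early and late, say at 8 and 24 hours, with extra low doses. As reporter piles up, a slower agonist can go on gaining apparent potency, potentially changing your answer by over an order of magnitude. Tiny error bars won't reveal that.

Divide the EC50s at each time and compare the log ratios across independent repeats. If they agree, quote one ratio for that window. Otherwise, sample more times and attach a time to every ratio. Before explaining the gap, track an upstream marker's onset at equally effective doses.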